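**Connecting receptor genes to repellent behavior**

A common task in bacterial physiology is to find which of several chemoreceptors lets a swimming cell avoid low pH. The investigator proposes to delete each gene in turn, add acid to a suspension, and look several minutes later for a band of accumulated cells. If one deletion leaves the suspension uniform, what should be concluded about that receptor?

Its role in escape remains undecided. In *Helicobacter pylori*, a knockout that fails to band still flees acid within seconds, and redundant receptors cover for single deletions. Allow for both in other species.

Supply acid steadily from a microinjection needle, filming from a few seconds before insertion until 10–30 seconds afterward. Express swimming tracks as a fraction of the starting count. Run wild type, single knockouts and combined knockouts side by side, and assign escape to the receptor, or set of receptors, whose loss leaves cells swimming at the tip while wild type departs.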